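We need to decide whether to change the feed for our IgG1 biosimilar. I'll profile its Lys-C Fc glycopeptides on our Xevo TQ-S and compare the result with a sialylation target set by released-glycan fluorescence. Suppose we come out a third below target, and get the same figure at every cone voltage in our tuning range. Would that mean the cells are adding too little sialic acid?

Glycopeptide percentages count ions after the source, where sialic acid can break off. For your analyte and instrument, that loss barely responds to cone tuning, so a steady shortfall could still be artificial.

At a sialylated parent's retention time, measure its area P and the area D of the form lacking one sialic acid, with the native smaller form resolved. Calculate F = D/(D + P). Reduce F by lowering desolvation temperature, gas flow and, less importantly, capillary voltage together, while watching parent signal. Revisit the feed only if the shortfall remains once fragmentation is negligible.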